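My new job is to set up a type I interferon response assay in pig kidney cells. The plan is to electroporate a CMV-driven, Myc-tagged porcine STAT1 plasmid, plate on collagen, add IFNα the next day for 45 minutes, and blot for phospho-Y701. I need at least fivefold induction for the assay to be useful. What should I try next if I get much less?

A fold change has a denominator, and I'll be measuring mine on a protein that I've forced the cells to overproduce. Excess signaling protein can end up switched on without any ligand. If Myc-STAT1 does that, the resting value will be high, induction will look small, and I could discard a perfectly responsive line.

In mouse fibroblasts, transiently overexpressed STAT1 can carry phospho-Y701 even without IFNAR1. In human U3A cells it can stay unphosphorylated until stimulated. With that difference unexplained, I can only suspect a problem in pig cells.

So I'll inspect the untreated lane before changing the cytokine. A band there needn't mean that the DNA has induced interferon. To find out, I'll need an IFNAR1 knockout beside the parental line, both with and without IFNα, given no plasmid, empty vector or graded STAT1 doses. A band that follows dose and persists in the knockout would implicate overexpression. I'd then reduce expression toward the native level, checking whether that actually helps, or drop the plasmid and blot the cells' own STAT1.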